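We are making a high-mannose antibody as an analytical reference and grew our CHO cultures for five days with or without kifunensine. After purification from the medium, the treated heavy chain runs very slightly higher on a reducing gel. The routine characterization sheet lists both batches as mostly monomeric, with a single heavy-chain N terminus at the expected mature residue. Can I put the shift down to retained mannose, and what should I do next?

Yes, that is the sensible reading. Kifunensine blocks class I mannosidases, so the heavy chain keeps a large oligomannose glycan in place of its usual processed one. At a single Fc site, the difference is a few hundred daltons, which should be barely visible.

Such shifts need more care when a protein sheds its signal sequence slowly. Overexpressed EDEM1 can keep an upward shift after prolonged kifunensine treatment even once its N-glycans are gone. An uncleaved signal sequence is a possible, unverified cause, and its 2–4 kDa could pass for extra mannose on several glycans.

Your heavy chains, however, both begin at the mature residue. Their signal sequences have been removed, so there is no reason to investigate retention or membrane anchoring.

Record the slower migration as consistent with retained mannose and continue qualifying the batch as usual. For a reference material, obtain the normal released-glycan profile to assign the proportions of Man8, Man9 and any other species. Then measure the concentration, aliquot the antibody and store it.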